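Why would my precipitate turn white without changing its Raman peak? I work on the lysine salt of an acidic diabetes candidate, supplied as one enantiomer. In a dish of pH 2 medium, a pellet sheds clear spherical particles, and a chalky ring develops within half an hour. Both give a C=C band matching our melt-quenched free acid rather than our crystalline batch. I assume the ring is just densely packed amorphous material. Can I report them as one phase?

Dense packing could explain the whiteness, but so could crystallization. Your comparison only counts against the form in your crystalline batch. A second polymorph may have the same C=C position as the glass, and particles can remain spherical as it grows through them. How often this happens is unknown, as the evidence is limited to one drug, but you can check your own system. Step 3 is the essential one.

1. Start a fresh dish and follow the pellet face, suspended particles and ring separately, from the first minutes onward. Take readings promptly on wet material, looking both within and between particles. Watch the pH, since the salt may consume enough acid to redissolve the precipitate.

2. Overlay full spectra on those of the salt, glass and crystalline batch, including the C–H stretches at 2850–3100 cm⁻¹. Look for displaced peaks or shoulders absent from the glass. Build the crystal reference from about five orientations to average out intensity differences.

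3. Image each region by second harmonic generation (SHG), even if its spectrum looks glassy. Enantiopure crystals are noncentrosymmetric and can give a signal, while amorphous bulk cannot. True SHG is a narrow peak at half the laser wavelength, unlike broad fluorescence. Your lysine salt could light up too, so register the image against a Raman map. Stimulated Raman is best for keeping pace with changes.

4. Turn the polarization before trusting a dark region, as orientation can hide crystals. Without SHG, use polarized microscopy or diffraction. You would also need those for centrosymmetric crystals, which many racemates form.

5. Run powder X-ray diffraction on anything suspicious, noting that dried material may have transformed. Do several dishes, since they may produce different forms or mixtures.

Report one amorphous phase only if both regions match the glass's broad bands throughout and neither shows order. Until then, say that the band leaves amorphous drug and another crystal form unresolved.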